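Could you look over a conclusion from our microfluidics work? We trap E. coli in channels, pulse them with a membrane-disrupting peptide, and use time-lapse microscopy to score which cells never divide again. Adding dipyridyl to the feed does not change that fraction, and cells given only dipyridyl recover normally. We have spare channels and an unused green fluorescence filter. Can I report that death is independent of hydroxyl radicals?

Not yet. Dipyridyl that cells tolerate alone can increase radical signal, DNA damage and death during membrane attack, so harm might be hiding protection. Findings vary between labs, so test your peptide.

Image hydroxyphenyl fluorescein in solvent and peptide channels at 0, 250 and 500 µM dipyridyl, using three independent cultures and dye-free controls. Unchanged death argues against a radical requirement only if co-treated cells return to baseline fluorescence. If they stay bright, report the test as inconclusive. Also repeat anaerobically without chelator. Undiminished death there shows that reactive oxygen is unnecessary.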